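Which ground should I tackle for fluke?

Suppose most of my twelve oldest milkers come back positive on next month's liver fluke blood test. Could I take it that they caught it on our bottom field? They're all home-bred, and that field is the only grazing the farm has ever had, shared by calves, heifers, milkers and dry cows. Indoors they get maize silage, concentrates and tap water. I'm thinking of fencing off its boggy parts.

Go ahead and target the bottom field if they test positive. Old cows can mislead when they have grazed different ground at different ages, since they can stay positive years after leaving a pasture, probably through flukes surviving from their heifer days. Yours have only ever grazed one field and have no other likely exposure. Whether they caught fluke as youngsters or last autumn, the place is the same, so you needn't follow negative cows to locate it. Fence off the boggy parts and arrange treatment with your vet.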